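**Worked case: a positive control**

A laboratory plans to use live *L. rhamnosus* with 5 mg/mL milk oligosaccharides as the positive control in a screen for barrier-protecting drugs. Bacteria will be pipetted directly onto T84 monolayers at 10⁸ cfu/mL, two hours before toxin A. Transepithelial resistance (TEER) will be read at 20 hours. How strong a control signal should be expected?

Lack of contact with the cells would prevent protection, but direct application rules that out.

Notice instead that the control is alive and starts near its final density. Where a supplement acts partly by encouraging growth, it has little scope in a population that is already full-sized.

This is a suggested, incomplete explanation for a known behaviour of these bacteria and sugars: their joint protection disappears above 10⁷ cfu/mL. Expect the control to look much like toxin alone, or worse. Sound screening plates would then be discarded as failures.

The laboratory should begin near 10⁵ cfu/mL, and qualify the control by tenfold titration from 10³ to 10⁸ with toxin present, testing bacteria and sugars separately and together. It should adopt and confirm the dose with the largest more-than-additive protection. High TEER without toxin is no qualification, because overdosed monolayers show it too. Acid medium is no reason for rejection, because a working control can finish near pH 5.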